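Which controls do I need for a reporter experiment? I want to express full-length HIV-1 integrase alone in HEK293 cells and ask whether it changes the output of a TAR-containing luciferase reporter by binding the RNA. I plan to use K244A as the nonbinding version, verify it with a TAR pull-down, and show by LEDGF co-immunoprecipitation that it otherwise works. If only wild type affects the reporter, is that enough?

The usual approach is to confirm RNA loss and show that one familiar partner still binds, but that partner cannot vouch for the others. Integrase W235E passes the LEDGF test while losing nearly all binding to INI1/SMARCB1. INI1 and TAR need an overlapping part of the C-terminal domain, and K244A loses both in the isolated domain. Whether that reflects shared contacts or a disturbed fold, your reporter comparison would have the same two interpretations.

Start with an INI1 pull-down using full-length K244A, since that is the form you will put in cells. Run it beside equal amounts of wild type, W235F and W235E, in triplicate. Keep the input subsaturating so that excess protein cannot conceal weak binding. Wild type and W235F should bind, and W235E should fail. If they don't, fix the assay before reading the K244A lane.

Next, compare the isolated domains in parallel Alpha proximity assays against TAR and INI1. Choose INI1 residues 183–304, as the shorter 183–265 fragment binds poorly. Hold NaCl at 100 mM. At 500 mM, TAR binding weakens while INI1 binding persists, which skews the comparison.

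If K244A loses both, you can screen other substitutions for RNA loss with INI1 binding near wild type, though you could come up empty. Switching to K264A/K266A or R269A/K273A is no shortcut, because each impairs both interactions to a similar degree in the isolated domain. For any promising candidate, confirm INI1 association in your reporter cells. Check SAP18 as well, since W235E shows that a change in this domain can weaken that interaction too.

Then run the reporter at matched integrase expression. A selective mutant that loses the effect would support your RNA model. With a mutant that loses both interactions and no independent evidence, write that the reporter effect depends on the region around K244, and leave “through RNA binding” out of the conclusion.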